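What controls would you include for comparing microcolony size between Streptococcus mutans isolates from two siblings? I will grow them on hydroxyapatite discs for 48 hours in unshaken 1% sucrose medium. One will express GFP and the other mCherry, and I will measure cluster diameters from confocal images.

Include both unlabeled parents. An isolate can aggregate with an mCherry construct despite making a lawn with a GFP construct, so your diameters might reflect labeling. The responsible component has not been established.

Grow each derivative alongside its parent without antibiotics, three times independently, adding derivative discs with selection if you use it. Check that fluorescence persists, apply one stain to all discs, and image at least five spots on each. If a derivative consistently departs from its parent, test the other color. Compare the siblings' isolates using only derivatives that match.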